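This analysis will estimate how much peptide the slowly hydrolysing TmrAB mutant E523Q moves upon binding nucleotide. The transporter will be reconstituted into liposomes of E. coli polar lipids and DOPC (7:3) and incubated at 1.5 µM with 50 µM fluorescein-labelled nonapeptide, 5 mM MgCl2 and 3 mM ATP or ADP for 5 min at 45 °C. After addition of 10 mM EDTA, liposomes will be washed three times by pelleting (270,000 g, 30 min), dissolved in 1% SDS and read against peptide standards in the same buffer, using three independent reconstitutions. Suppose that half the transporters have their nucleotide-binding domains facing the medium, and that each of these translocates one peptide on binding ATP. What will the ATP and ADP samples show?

The ATP samples should exceed the ADP samples by about 0.5 peptide per transporter, or 0.75 µM in the original reaction volume, before correcting for liposome losses. ADP should leave only low background, because it does not drive the outward-facing switch.

Stuck peptide could mimic transport only if it depended on ATP and survived at least 90 minutes of washing. That is unlikely, since both samples share the same lipid, protein and heating, and ATP binding lowers the transporter's peptide affinity. Nonspecific carryover should therefore subtract out. The ATP-minus-ADP difference, averaged over the three reconstitutions, will be read as one peptide delivered into the lumen per accessible transporter.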